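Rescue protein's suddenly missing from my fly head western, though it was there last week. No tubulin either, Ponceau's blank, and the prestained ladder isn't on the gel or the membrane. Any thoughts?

The transfer almost certainly ran backwards. Assuming you saw the ladder during the run, it has left the gel and gone into the filter paper or buffer along with your samples, so this says nothing about your rescue.

1. Rerun leftover lysate or fresh heads, with the membrane between the gel and the positive electrode. Check the cassette orientation and leads too.
2. If you use PVDF, wet it in methanol first, since unactivated membrane can give the same blank result.
3. Check that nobody changed the time, voltage or buffer, although overtransfer rarely removes every band.

Look at the old filter papers if you still have them, as colour on the side away from the membrane confirms reversal. Next time, check for ladder on the membrane ten minutes in.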